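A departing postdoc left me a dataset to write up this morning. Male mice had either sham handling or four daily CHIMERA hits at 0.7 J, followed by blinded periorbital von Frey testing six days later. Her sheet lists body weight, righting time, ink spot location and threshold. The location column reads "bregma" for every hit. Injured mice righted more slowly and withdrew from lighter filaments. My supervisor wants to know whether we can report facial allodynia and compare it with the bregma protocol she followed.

Is there any reason to distrust the straightforward reading? I would hesitate over the comparison if all we had matched were energy, hit count and righting delay. Impacts landing about 5 mm forward can knock mice out just as long with little change in facial sensitivity. But her ink records put every hit over bregma, the same site as the reference protocol. That concern does not apply, and lower thresholds are what I would expect.

I will do the ordinary analysis. I'll use one threshold per mouse, plot all the animals, and calculate injured minus sham with a 95% Welch confidence interval. If the values are strongly skewed, I'll work on the log scale. Provided the interval supports a decrease, I'll report periorbital allodynia and set its size beside the reference value.

Righting goes in separately as evidence of lost consciousness, and the contact site goes in the methods. My claim will cover males on day six under this schedule. I see no need for more animals, so I can start the figure today.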